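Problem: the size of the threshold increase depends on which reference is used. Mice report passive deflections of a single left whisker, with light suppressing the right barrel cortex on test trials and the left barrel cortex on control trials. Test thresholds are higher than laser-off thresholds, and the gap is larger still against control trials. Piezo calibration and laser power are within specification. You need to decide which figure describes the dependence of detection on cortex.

Likely cause: Both figures may contain choice bias. Suppressing the hemisphere opposite the whisker can discourage "yes" reports, while suppressing the other encourages them, even with no deflection. Using laser-off as the reference still leaves the first bias, and the threshold rise may be several times that seen with balanced suppression.

Remedy: Collect interleaved right, left, simultaneous bilateral and laser-off trials. Give each site identical light, include blanks and sample densely near threshold. Refitting the existing unilateral data cannot substitute for this.

Fit logit P(yes) = b0 + b1 × amplitude, and compare every condition with laser-off. Opposing unilateral shifts in b0 and false alarms that disappear bilaterally indicate imbalance. Once you see that cancellation, quote the remaining bilateral reduction in b1 as the sensory contribution. A bilateral deficit at least as large as the contralateral one, with little ipsilateral change, points to lost sensory evidence instead.

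Cautions: Not every laboratory finds this pattern, so test it on your rig. If performance looks untouched, record from cortex to rule out incomplete suppression.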